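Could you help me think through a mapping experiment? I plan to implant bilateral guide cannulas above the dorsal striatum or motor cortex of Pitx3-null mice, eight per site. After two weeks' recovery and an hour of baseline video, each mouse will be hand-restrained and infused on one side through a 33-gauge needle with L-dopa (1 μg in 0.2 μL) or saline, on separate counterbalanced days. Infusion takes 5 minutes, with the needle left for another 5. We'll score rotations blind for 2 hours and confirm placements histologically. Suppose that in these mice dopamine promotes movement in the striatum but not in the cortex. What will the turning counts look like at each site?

Pitx3-null mice lack most of the dopamine input to the dorsal striatum on both sides, leaving it hypersensitive but balanced. Remaining decarboxylase activity, including that in serotonin terminals, can convert L-dopa to dopamine, so infusing one side should create a strong imbalance. Your dose is about 5 nmol, which is ample locally but negligible across the whole body.

Restraint, the needle and the fluid could themselves disturb one hemisphere and cause turning. However, the saline day repeats all three in the same mouse, and counterbalancing spreads any effect of a previous insertion across treatments. To mimic the drug, the disturbance would have to be sustained, directional and specific to L-dopa days, whereas 0.2 μL over five minutes should cause a few stray turns at most. The solution is one thing that might not cancel: 5 mg/mL is near L-dopa's solubility limit, so if you add acid or ascorbate, match the saline for pH and additives.

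Cortical drug could also spread to the striatum, which the saline comparison would not remove. But 0.2 μL corresponds to a sphere roughly 0.7 mm across, and even allowing for spread through extracellular space, dilution, uptake and the intervening white matter should leave little to reach the striatum. I would worry only about tips that your histology places in or next to the corpus callosum.

I expect striatal L-dopa to produce clear contralateral turning, away from the infused side, starting within minutes, peaking in roughly the first hour and then fading. As a rough estimate, that means tens to a few hundred net turns per session. Striatal saline, cortical saline and cortical L-dopa should all give few turns, with net counts near zero as at baseline. The L-dopa minus saline difference should therefore be large in the striatum and about zero in the cortex.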